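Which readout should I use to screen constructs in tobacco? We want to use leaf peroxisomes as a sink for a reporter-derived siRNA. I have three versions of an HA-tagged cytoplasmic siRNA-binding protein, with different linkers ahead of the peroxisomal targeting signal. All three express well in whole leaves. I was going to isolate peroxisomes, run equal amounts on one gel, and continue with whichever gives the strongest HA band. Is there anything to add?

The amount of a protein in isolated peroxisomes depends on its survival and retention as well as its import. An HA fusion can be plentiful in whole leaves and deliver RNA well, yet hardly register in the organelles, even with an antibody against the protein itself. Your screen could therefore discard a working construct.

Screen on the siRNA instead. Pair each construct with a version lacking the signal, and purify both in parallel from about 20 grams of fresh, never frozen, leaves each. Extract RNA and protein. Accept constructs whose siRNA reaches peroxisomes only with the signal, across biological replicates. Confirm that both partners have the siRNA in total extract and similar recovery of a marker such as hydroxypyruvate reductase.

Blot the fusion separately, with more peroxisomal protein than you use for the marker. Choose that amount from a loading series and report it. If both siRNA and fusion are missing, import is unproven, so consider a buried C-terminus.

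This rests on limited Arabidopsis evidence, so let those paired controls show whether it holds in tobacco.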